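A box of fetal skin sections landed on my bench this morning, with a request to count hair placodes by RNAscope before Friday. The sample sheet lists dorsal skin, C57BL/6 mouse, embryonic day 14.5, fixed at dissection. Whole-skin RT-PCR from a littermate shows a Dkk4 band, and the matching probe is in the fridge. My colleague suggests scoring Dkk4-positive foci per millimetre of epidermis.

Dkk4 would be a poor choice if this were uncultured human fetal skin, where placodes stay blank even when RT-PCR is positive. That would call for another placode marker and WNT-stimulated explants to prove the probe. These sections are from mouse embryos, however, at a stage when placodes express Dkk4 abundantly, so the suggestion is sound.

I will run the mouse probe with our routine positive and negative controls, count the epidermal foci and divide by the length examined. There is no need to culture anything.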